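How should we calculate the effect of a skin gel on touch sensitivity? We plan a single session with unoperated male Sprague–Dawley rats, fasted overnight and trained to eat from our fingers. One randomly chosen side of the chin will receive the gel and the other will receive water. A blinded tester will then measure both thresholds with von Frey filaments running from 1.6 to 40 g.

Write each log threshold as the rat's shared level, plus any local treatment effect, plus noise. Subtracting sides cancels the shared level and leaves the gel's effect plus noise.

After unilateral mental nerve constriction in hand-fed rats, another term enters: the uninjured side's threshold rises, mimicking hypersensitivity opposite it. Whatever drives that rise, it requires the injury, since rewarded shams stay stable. These rats are unoperated, so that term is zero.

Therefore calculate d = log(gel threshold) − log(water threshold) for each rat and test the mean against zero.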